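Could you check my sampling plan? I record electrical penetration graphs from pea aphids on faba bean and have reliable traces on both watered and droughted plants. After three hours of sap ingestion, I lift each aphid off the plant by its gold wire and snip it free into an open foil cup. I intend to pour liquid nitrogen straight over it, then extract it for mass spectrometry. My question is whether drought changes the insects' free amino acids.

Go ahead and pour directly. A stream of nitrogen causes trouble when an aphid is still feeding and you need its stylets left in the plant for microscopy. It tends to tear the insect loose, so in that work you freeze through the leaf from the other side. Your aphids are already in a cup, with no feeding position to preserve. Freeze each one promptly, pouring gently enough to keep it in the cup. Use the same handling time for both treatments, and store the samples at −80 °C until extraction.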